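Dear colleague,

Nicotinamide leaves the cofactor of the enzyme Sirt4 before the enzyme has finished stripping a tag from its peptide. With one kind of tag, the job often goes unfinished. Anyone counting nicotinamide as product therefore overestimates the yield.

Similarly, an antibody used to detect DNA:RNA hybrids also recognises double-stranded RNA lingering in bacterial DNA preparations, so an intense spot may contain little hybrid. Neither signal belongs exclusively to the thing it is named for, which brings me to your project.

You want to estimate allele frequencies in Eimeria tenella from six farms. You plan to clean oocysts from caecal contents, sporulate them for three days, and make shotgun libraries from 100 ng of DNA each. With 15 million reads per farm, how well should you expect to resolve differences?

Your 100 ng is just as undiscriminating, and the smaller the target's share of such a figure, the more it misleads. Host and bacterial DNA correspond to the surplus nicotinamide and the stray RNA. I would expect nuclear depth around 1× or less, leaving real differences between farms buried in sampling noise.

The blot can be rescued with a selective enzyme, but your contaminant is itself DNA. What helps here, on limited evidence, is time, probably because the foreign DNA decays. Five weeks can give about forty times the negligible coverage available at harvest, with most of that arriving long after sporulation. Organellar DNA stays near 6% of the parasite's total.

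Hold every isolate in 2% potassium dichromate at about 21°C, with agitation, for five weeks before washing and extracting. Even then, expect only about 9×, and use a shallow pilot to decide how many more reads your frequencies require.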